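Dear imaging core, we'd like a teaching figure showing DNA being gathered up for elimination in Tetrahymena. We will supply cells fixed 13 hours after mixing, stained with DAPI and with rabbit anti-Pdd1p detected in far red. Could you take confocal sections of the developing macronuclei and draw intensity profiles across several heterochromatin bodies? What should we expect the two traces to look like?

Dear colleagues, crosstalk is the usual concern with paired traces, but your blue and far-red labels are well separated.

What catches our attention is that the height of a trace is meant to show how much material lies along the line. When the line crosses into a structure that stains differently, height reflects that difference too, and a real peak can even come out as a trough.

Expect that appearance here, with DAPI falling wherever Pdd1p rises. Your students would see DNA apparently excluded from the bodies. The same structures stain intensely with an anti-DNA antibody, so on the qualitative evidence available they probably concentrate it. We can't promise that a different dye would help, as the discrepancy has no known cause.

Please add a mouse antibody that binds double-stranded DNA of any sequence, detected in green, and titrate it and the permeabilization to a steady contrast. Include a DNase-treated slide and one lacking that antibody. Its trace should rise with Pdd1p, and we'll plot DAPI alongside, labelling both as relative staining. For a companion panel showing that DNA destined for elimination is present, send a slide hybridized with a fluorescent probe for a repeated eliminated element and then stained for Pdd1p.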